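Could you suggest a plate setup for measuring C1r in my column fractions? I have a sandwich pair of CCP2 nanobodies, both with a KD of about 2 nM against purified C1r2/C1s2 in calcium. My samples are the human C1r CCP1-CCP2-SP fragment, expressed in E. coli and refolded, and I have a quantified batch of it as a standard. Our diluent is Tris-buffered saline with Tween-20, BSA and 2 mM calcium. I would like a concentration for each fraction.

Your usual diluent is suitable. Such nanobodies can miss C1r in serum, where assembly with C1q and C1s probably hides their epitopes and EDTA is used to release it. Your fragment comes from bacteria, with neither partner present, so there is no C1 to dissociate.

Make serial dilutions of the fractions and your quantified batch in the same buffer, and load duplicates alongside blanks. Capture, wash and detect as you normally would. Interpolate the wells that lie within the standard curve, multiply by their dilution factors, and check that neighboring dilutions agree.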